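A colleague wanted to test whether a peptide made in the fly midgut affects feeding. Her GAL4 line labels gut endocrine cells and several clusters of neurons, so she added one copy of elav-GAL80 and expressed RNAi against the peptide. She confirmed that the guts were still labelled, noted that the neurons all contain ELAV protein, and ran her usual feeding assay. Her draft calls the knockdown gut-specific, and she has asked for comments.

The gut images show that the intended cells express, but the claim also requires the neurons to be off. ELAV staining cannot show this. GAL80 works by binding GAL4, so a neuron can have an active elav promoter and still make too little inhibitor for this driver.

Clock neurons offer a precedent. One Cry-GAL80 copy suppresses DvPdf-GAL4 in the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, but leaves it working in the CRY-containing, PDF-positive small ventrolateral neurons and apparently in the CRY-negative dorsolateral ones. Pdf-GAL80 does suppress it in PDF cells, so the pairing matters. These observations are qualitative, and her combination may repress completely. She can find out as follows.

1. Grade each neuronal cluster by its brightness with the driver alone, and record its ELAV staining beside the grade.
2. Provisionally expect moderately driven, ELAV-positive clusters to switch off and ELAV-negative gut cells to stay on. Regard the brightest neurons as the likeliest to escape.
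3. Image brain, ventral nerve cord and gut with a membrane reporter, keeping the driver and GAL80 insertions, copy numbers and temperature used for feeding. Process siblings without GAL80 in parallel, and co-stain for the peptide and ELAV to locate cells regardless of reporter signal. This is the essential missing control.
4. Inspect neurites, including those reaching the gut. A persisting fibre can expose a neuron overlooked in a count.
5. If any neurons remain labelled, try two GAL80 copies or an additional GAL80 directed at those cells. Image the new genotype before repeating the assay.
6. Word the conclusion to match the images. A feeding change that disappears with GAL80 implicates the cells that actually switched off. One that persists could come from the gut or from any escaping neuron.

Until then, the draft should give the genotype and leave out "gut-specific".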